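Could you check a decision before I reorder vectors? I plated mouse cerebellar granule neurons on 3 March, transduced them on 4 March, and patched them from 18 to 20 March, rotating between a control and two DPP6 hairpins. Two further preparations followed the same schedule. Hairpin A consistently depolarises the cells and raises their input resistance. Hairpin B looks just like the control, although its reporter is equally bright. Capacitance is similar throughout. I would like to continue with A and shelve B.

The natural move is to keep the construct that changes the cells, and your data support doing so. I would hesitate over a negative result from cultures only 8–10 days old. Granule neurons are still developing their resting properties then, and an effective DPP6 hairpin can look inactive even beside controls of the same age. Your dates put the recordings at days 15–17, within the period when these cultures have normally stabilised. Culture age therefore gives you no reason to retest B.

Finish the comparison as you intended. Obtain each cell's resting conductance from small steps near rest, using G = ΔI/ΔV, and calculate each hairpin's difference from control within each preparation. Report those differences with their uncertainty, describing B as having no detectable effect under these conditions.

Then reorder A and shelve B. Keep the same schedule for the next experiment, in which a hairpin-resistant DPP6 should restore resting potential and input resistance if A is acting through its intended target.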